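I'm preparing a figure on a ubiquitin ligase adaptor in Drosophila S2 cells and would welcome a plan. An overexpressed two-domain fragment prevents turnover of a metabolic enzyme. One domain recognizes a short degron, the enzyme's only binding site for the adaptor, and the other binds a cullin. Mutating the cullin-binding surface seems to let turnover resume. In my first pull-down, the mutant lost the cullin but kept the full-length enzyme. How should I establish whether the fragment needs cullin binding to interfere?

You can build the figure around the constructs you already have. Binding to a full-length target becomes misleading when an inhibitor attaches at two or more places, because an intact contact can keep the proteins together after another has failed. That calls for removing the target's sites one at a time. Your enzyme binds through its degron alone, so recovering the whole enzyme already tells you that this contact survives.

1. Transfect empty vector, wild-type fragment and mutant fragment in parallel. Keep the fragment boundaries and tags identical between the binding and turnover experiments.
2. Blot the lysates and adjust the DNA amounts until both fragments accumulate to similar levels. Dominant-negative effects depend on dose, so this is the check most likely to change your interpretation.
3. Precipitate each fragment under the same lysis and wash conditions. Probe for the fragment, the cullin and the full-length enzyme, using the empty-vector sample to judge background.
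4. Judge enzyme recovery against its input. The wild-type fragment stabilizes the enzyme, so those lysates may contain more of it from the start.
5. Run a cycloheximide chase for all three conditions. Normalize the enzyme signal to a loading control and then to time zero, and compare the decay curves.
6. Repeat both assays with independent transfections, and show the individual replicates.

If the mutant consistently keeps the enzyme, loses the cullin and permits turnover at matched expression, write that the results support a requirement for cullin binding in the fragment's inhibitory effect. You do not need a panel of enzyme deletions to say so. Describe enzyme association as retained, since pull-downs from overexpressing cells cannot show that its strength is unchanged.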